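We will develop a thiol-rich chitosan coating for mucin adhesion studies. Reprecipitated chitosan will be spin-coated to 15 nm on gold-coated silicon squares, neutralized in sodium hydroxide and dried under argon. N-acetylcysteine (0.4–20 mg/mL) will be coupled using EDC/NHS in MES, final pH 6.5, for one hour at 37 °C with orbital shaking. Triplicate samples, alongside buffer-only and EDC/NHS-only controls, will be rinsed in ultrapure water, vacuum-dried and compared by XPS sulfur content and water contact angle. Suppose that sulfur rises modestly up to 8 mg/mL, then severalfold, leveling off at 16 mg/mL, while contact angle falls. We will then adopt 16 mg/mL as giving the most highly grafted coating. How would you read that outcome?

Let's compare how much film we have with how much reagent it meets. A 15 nm layer holds roughly 2 µg of chitosan per square centimeter, or about 10 nmol of amines. One milliliter of the weakest N-acetylcysteine solution supplies about 2,500 nmol, and 16 mg/mL supplies forty times that. Reagent is therefore in excess throughout. Concentration can still drive faster coupling, but we would expect a smooth rise that flattens, perhaps as EDC becomes limiting. A sudden severalfold jump suggests a second process.

Could it be leftover reagent? Free N-acetylcysteine and MES both contain sulfur, but should largely rinse away, and the controls would reveal retained MES. Thiol oxidation could reduce useful groups, but would not itself increase total sulfur.

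The gold is harder to dismiss. At pH 6.5, chitosan is near its pKa, so roughly half its amines are charged. An hour of warm shaking with about 0.1 M N-acetylcysteine could swell or partly strip so thin a film, and thiols bind accessible gold within minutes. A monolayer holds roughly 0.5 nmol of sulfur per square centimeter, comparable to grafting a tenth of the amines within the top 5 to 10 nm that XPS sees. Intact chitosan would hide that layer, but thinning would expose it. We would then see sulfur jump and level off as the gold fills, while exposed carboxyl groups lower the contact angle. Neither control contains thiol, so neither tests this.

I would read the plateau as carrying a substantial risk of film loss and gold-bound N-acetylcysteine, though these data cannot prove it. Before adopting 16 mg/mL, we make two checks. First, we examine the XPS spectra for rising gold signal and gold-bound sulfur near 162 eV, versus thiol or disulfide near 164 eV. Second, we measure thickness by ellipsometry before and after coupling. We then choose the concentration giving the most 164 eV sulfur on an intact film.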